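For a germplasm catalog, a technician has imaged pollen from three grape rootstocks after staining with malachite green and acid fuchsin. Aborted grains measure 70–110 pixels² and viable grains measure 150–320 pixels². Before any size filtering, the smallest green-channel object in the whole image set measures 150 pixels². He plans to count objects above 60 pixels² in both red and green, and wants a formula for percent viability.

Ordinarily one applies a single cutoff and divides green by red, which overestimates viability if small stained blobs are counted in green alone. With V viable grains, A aborted grains and B counted blobs, the ratio is (V + B)/(V + A). Removing B takes a higher green cutoff, just under viable grain size.

His unfiltered green objects are already all grain-sized, so there are no small blobs to remove. The ratio reduces to V/(V + A). He can keep 60 pixels² in both channels and use 100 × green / red as planned.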